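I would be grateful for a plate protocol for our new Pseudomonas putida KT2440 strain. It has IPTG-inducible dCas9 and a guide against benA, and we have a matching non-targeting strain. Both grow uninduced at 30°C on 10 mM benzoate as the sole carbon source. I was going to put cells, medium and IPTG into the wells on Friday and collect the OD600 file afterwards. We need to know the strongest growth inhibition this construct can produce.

Choose a day when you can return to the reader, because most wells should get IPTG only after they are growing on benzoate. For a target that feeds the cell, this can give a minimum rate almost twofold below that from induction at inoculation. Early induction may favour weakly repressed cells, although this has not been demonstrated.

1. Wash uninduced exponential precultures of both strains, dilute to OD600 0.1 in benzoate medium, and dispense 180 µL per well.
2. Assign replicate wells to immediate, delayed or no induction. Give the immediate group 20 µL of 2.5 mM IPTG, for 0.25 mM final. Keep this comparison, since the case for delaying rests on very limited evidence from a leaky expression system.
3. Incubate at 30°C and read every 15 minutes. Wait for ln(OD) to begin increasing linearly. Go by the plate's own curve, as lag varies and cuvette values differ.
4. At that point, give the delayed group the same IPTG dose and the uninduced group 20 µL of water. With blanks subtracted, log2(plateau OD / induction OD) must exceed three, so that existing enzyme has time to dilute or decay.
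5. Run for at least 24 hours in total. Expect little change for one or two doublings and the full effect after about three. Very stable enzymes can take over six.
6. Calculate slopes of ln(blank-corrected OD) against time in short sliding windows. Compare the lowest post-induction slope with the pre-induction rate and with the induced non-targeting strain at similar OD, which guards against mistaking benzoate depletion for repression. Whole-curve fits and final OD can both conceal the effect.
7. Add glucose to spare induced wells. Restored growth points to a catabolic block rather than general toxicity.

Report the schedule that gives the lower minimum. If neither slows growth, try stronger dCas9 expression before abandoning the guide.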